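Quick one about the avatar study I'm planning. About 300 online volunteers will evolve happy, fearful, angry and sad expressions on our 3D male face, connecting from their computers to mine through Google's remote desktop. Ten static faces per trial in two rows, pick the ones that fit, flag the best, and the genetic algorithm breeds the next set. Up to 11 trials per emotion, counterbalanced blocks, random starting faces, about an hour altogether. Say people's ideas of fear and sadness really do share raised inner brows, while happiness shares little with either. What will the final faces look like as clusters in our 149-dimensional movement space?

Selection should pull each person's faces towards their own idea of the emotion, so shared features should become shared coordinates.

Screens, viewing distances and remote desktop compression could obscure subtle movements. To rearrange the clusters, though, they would have to hide raised brows or smiles for many volunteers. These are conspicuous features, the faces are static, and each person uses the same setup for all four emotions. I would expect a little extra scatter, and a minimum screen size should suffice.

Eleven trials also cannot optimise 149 dimensions, so barely visible movements will retain random variation. That could dilute raw distances, but random starts give it no consistent direction, while salient movements are repeatedly selected.

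Expect four broad clouds, with fear and sadness close together and partly overlapping, and happiness clearly apart. Fear and sadness should share inner brow raising but differ in features such as widened eyes and an open mouth versus downturned lip corners. Anger will probably form its own cloud around lowered brows, nearer the other negative emotions than happiness. Cosine distances between centroids and a classifier's confusion matrix should show this, with fear and sadness probably confused most often and happiness least.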